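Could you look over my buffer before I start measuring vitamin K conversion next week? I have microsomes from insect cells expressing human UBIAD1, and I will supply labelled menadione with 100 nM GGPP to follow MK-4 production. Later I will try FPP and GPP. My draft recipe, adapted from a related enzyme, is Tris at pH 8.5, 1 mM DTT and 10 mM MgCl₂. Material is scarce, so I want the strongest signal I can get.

Drop the MgCl₂ from your GGPP reactions. Related enzymes generally need it, but microsomal human UBIAD1 makes the most MK-4 without a supplement, so your recipe would probably cost you signal. Your later FPP and GPP reactions should instead improve with additions up to 30 mM.

Spend a few aliquots testing each donor at 0, 0.1, 1, 10 and 30 mM, and keep magnesium only where it helps. Experience varies between labs, and purified enzyme can behave differently, so confirm both the magnesium response and the best pH in whatever material you use.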